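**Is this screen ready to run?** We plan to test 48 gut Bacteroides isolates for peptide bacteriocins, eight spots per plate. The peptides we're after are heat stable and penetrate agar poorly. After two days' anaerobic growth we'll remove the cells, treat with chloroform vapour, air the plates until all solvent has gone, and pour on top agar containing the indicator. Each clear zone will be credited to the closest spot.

**Best answer**

Most people would ask about chloroform harming the indicator, but your airing step covers that. I'd look at the moment when a liquid runs across something lying on an open surface. With little to hold it, such material can end up well away from where it began. Microscopists meet this with immune cells clinging to the walls of the embryonic mouse brain's cavities: the cells come loose during preparation and staining, and appear to have been floating all along.

Your loosely held material is peptide that hasn't sunk into the plate, and your liquid is the top agar. Crediting the closest spot could reward an inactive neighbour, while discarding a messy plate could lose a real producer.

Some Bacteroides peptides clear the producer's footprint and also give irregular streaks and detached patches, apparently because the overlay carries them. These can be real inhibition, but location alone won't tell you whose. So amend the plan first:

- Mark footprints before removing cells.
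- Pour consistently, avoid swirling, and note the pouring point and direction.
- Record footprint clearing, connected streaks and detached patches separately.
- Call an isolate unresolved if a streak or patch overlaps its footprint.

No safe spacing is known, so retest candidates one per plate beside a producer-free control, taking all eight if the source is unclear. Require inhibition to recur, though its shape may change.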